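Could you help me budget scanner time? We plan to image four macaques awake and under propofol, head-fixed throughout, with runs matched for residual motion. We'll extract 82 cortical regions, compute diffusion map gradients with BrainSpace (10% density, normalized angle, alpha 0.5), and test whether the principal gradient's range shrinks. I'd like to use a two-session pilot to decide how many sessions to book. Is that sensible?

Movement is the usual worry with awake animals, but your fixation and matching deal with that. I would look instead at how much the data are simplified before you measure the effect.

When an analysis discards weak values and squeezes the rest onto a narrower scale, different inputs can come out looking alike. A power calculation then inherits the shrunken difference. You will keep about eight connections per region, and normalized angle will turn similarities of 0 and 0.5 into 0.5 and 0.67. This is probably why those settings can miss anaesthetic contraction, though the explanation is untested. Your pilot could lead you to book needless anaesthetics, or to abandon a workable project.

Settle kernel and density before the calendar. At this resolution, a cosine kernel or 50–90% density can detect contraction that the defaults miss, although the evidence comes from few animals. Declare your primary analysis now, for which cosine at 10% density and alpha 0.5 is reasonable. Plan normalized angle at 10%, 50% and 90% alongside it, entered in BrainSpace as sparsity 0.9, 0.5 and 0.1. Changing alpha does little.

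Check that every affinity graph is connected, since sparse cosine graphs can fragment and inflate the range. If any does, raise the density for all scans. Then report standardized effect sizes for every variant, and book sessions from a cautious estimate under the declared primary, even if another looks better.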